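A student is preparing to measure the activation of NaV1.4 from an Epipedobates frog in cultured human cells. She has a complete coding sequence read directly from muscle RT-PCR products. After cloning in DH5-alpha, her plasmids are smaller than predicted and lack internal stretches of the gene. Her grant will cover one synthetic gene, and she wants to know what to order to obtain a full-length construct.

**Question 1. What would most people order, and what is wrong with it?**

Most would order a gene optimized for human cells. That software pursues protein yield, so whatever provokes rearrangement in bacteria may survive. Her only purchase could be as unstable as her cDNA.

**Question 2. How should she specify the gene?**

She should keep the protein identical while changing as many bases as possible. For each residue, she selects the synonymous codon farthest from the native one, then removes repeats, promoter-like motifs, GC extremes and clusters of rare codons. She scores candidates as identity = matching bases / coding length and favors the lowest workable score. After checking the translation, she orders that exact sequence without further optimization.

**Question 3. How will she know that it worked?**

The plasmid should remain intact after regrowth, as shown by digestion and complete sequencing of each prep. This check matters because the approach rests on a couple of related frog genes, with no known threshold. She should then compare currents with mock controls, remembering that weak currents alone do not demonstrate rearrangement.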